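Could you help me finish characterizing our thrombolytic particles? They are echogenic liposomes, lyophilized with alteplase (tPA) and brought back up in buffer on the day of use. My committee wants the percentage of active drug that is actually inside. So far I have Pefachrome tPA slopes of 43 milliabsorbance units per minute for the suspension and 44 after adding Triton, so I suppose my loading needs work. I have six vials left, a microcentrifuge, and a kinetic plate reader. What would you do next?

Your loading may be fine. In this kind of liposome, enclosed tPA can cleave a small peptide without being released, which would make your two slopes nearly equal. Proteins are kept out, so measure how much activity escapes the inhibitor PAI-1.

1. Bring the liposomes to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Take matched free tPA through every assay step too.
2. Label four tubes A to D. Give C and D 0.5% Triton X-100, give A and B buffer, and wait five minutes at room temperature.
3. Give B and D active PAI-1 at a two- to fourfold molar excess over total tPA. Equalize all volumes with buffer and wait another five minutes.
4. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA.
5. Combine 100 µL of sample with 100 µL of 2 mM substrate. Take blank-corrected initial slopes at 405 nm from dilutions where rate tracks concentration.
6. Report **100 × B/A** as the percentage enclosed. Quote 100 × D/C beside it, expecting a background of a few percent.

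Above all, do not discard tube B because the inhibitor seems to have failed. Activity that persists there and vanishes in D is your result. Confirm that more PAI-1 leaves B unchanged and that free tPA is almost fully blocked.

The supporting evidence comes from a single formulation, and other groups see varying gains on lysis. Check yours by dividing C by the factor by which Triton changes the free enzyme's rate. Should this corrected C clearly exceed A, put it into 100 × [1 − (A − B)/C] instead.

To distinguish free from surface-bound drug, spin at 14,000 × g for 20 minutes, wash in physiological buffer, and assay every fraction. Washing may remove about half the activity. Whatever PAI-1 still inhibits in the washed pellet is surface-bound.

Finally, tell your committee that protection establishes shielding, without proving that the enzyme sits in the lumen.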